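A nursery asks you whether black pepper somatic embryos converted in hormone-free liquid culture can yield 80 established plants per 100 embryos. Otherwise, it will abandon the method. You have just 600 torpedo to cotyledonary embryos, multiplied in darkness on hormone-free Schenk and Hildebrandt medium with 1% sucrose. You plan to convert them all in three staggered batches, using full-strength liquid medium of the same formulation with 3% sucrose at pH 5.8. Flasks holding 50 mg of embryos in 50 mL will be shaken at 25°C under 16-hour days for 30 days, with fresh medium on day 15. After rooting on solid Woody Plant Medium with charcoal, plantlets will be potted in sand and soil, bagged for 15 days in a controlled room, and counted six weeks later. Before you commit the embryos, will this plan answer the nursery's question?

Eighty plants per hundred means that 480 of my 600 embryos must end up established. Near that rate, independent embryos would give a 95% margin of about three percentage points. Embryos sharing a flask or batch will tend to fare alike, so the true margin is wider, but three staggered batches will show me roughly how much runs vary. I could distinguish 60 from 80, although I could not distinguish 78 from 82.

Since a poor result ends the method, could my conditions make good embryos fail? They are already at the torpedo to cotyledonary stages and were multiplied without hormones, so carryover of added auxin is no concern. Sucrose at 3% looks equally harmless on paper, and it is only through experiment that it has emerged as a risk in this crop. Pepper embryos convert in it, but often with weak taproots and glassy tissue, and fewer than half may end up established despite a charcoal passage. With glucose, roots tend to be much sturdier and most plantlets survive potting. Why is uncertain, and the finding rests on a narrow range of varieties. Still, three sucrose batches could agree on a failure that a change of sugar would have prevented, so the plan cannot safely answer the nursery.

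I would divide each batch equally between 30 g/L sucrose and 30 g/L glucose as the sole sugar, keeping the other flask conditions the same. Sucrose plantlets would follow the planned rooting step, while glucose plantlets with thick taproots would be potted directly at about day 30. With 300 embryos per route, my margin widens to five or six points before allowing for batch variation, which is adequate for so large a possible gap. My recommendation would rest on whichever route leaves more established plants per starting embryo at the final count.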